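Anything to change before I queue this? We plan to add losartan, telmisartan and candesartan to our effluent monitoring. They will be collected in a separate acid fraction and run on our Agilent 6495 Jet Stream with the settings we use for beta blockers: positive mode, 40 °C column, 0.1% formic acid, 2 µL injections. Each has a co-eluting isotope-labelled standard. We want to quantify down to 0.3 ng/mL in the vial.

Best answer: With effluent, everyone will ask about matrix bias, but your co-eluting labelled standards should compensate for that.

My question is about handing a new class of compounds a method developed for another. Sharing a polarity doesn't mean sharing the best spray conditions. A transferred method may give tidy peaks and straight calibration lines while delivering a small fraction of the possible response, and routine quality control won't reveal that, because every standard is equally weakened.

Your beta blockers vouch for formic acid only as far as beta blockers go. For the sartans it may put 0.3 ng/mL out of reach, so you would report nondetects for concentrations the instrument is capable of measuring. Internal standards can't restore those peaks.

Replacing the acid with 1 mM ammonium fluoride increases [M+H]+ for most sartans about tenfold on Jet Stream, well beyond the two- or threefold that people tend to assume. It isn't a universal boost, as phenoxy herbicides and perfluorinated acids in negative mode differ by only 20–40%. The mechanism hasn't been established, and the number is one lab's, so treat it as a planning estimate.

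Hold the queue and inject a 5 ng/mL standard several times in each additive. Flush thoroughly when switching, and open up the acquisition windows so that peaks shifted by pH aren't missed. Work out each drug's ratio of mean areas, then check for a signal-to-noise ratio of 10 on its weaker transition at your target level. If fluoride delivers, use it for the acid fraction and leave the beta blockers on formic acid.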